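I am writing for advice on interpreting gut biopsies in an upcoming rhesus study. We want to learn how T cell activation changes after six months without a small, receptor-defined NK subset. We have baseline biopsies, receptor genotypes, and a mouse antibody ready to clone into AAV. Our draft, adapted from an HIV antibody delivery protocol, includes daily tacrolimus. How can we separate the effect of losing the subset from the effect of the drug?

First test whether you can omit tacrolimus, which directly alters your endpoint. It is there to prevent anti-drug antibodies, but the HIV antibodies behind that precaution are exceptionally mutated and may overpredict your risk. Mouse variable domains can remain effective for many months without drug cover.

For a pilot, retain both variable domains and supply rhesus constant regions, with an IgG1-LS heavy chain tagged at its C terminus. Link the chains with furin-P2A under a CMV enhancer/chicken beta-actin promoter, and put three miR-142 target sites in the 3′ untranslated region. Screen animals for AAV9 seronegativity and binding to all their allotypes. Divide 3 × 10^12 genome copies/kg of AAV9 among six muscle sites.

A modest anti-drug response in the second month is expected. Reconsider suppression if it grows while serum antibody crashes and targets recover. Run the full six months, because the evidence involves a single antibody and SIV infection may have aided its persistence.

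In biopsies, expect roughly tenfold depletion, and stain for the tag to expose masked survivors. Count receptor-positive CD8 T cells too, since their removal could masquerade as altered activation.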